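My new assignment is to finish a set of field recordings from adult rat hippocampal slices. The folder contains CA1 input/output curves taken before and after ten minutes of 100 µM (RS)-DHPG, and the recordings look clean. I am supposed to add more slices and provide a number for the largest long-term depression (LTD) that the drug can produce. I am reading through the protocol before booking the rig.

What stands out is that every slice received 100 µM. With EC50 values around 120 µM dorsally and 70 µM ventrally, that gives about half the full effect. More replicates would just make an underestimate more precise.

I need to go up to about 1 mM, and to 3 mM as a check in dorsal tissue. Using separate slices of matched origin and cut, I will also run vehicle, 10, 30, 100 and 300 µM, all in fresh, pH-checked saline.

For each slice, I will plot EPSP slope against fibre volley amplitude and take the percentage fall in gradient at 40 minutes of washout as LTD. Then I will fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h can vary.

Those EC50 estimates are provisional, so I will hand over a maximum only if my highest two concentrations match and the plateau is well defined. I cannot assume selectivity up there either. Volleys must hold steady, and mGlu1 plus mGlu5 antagonists must prevent the effect.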